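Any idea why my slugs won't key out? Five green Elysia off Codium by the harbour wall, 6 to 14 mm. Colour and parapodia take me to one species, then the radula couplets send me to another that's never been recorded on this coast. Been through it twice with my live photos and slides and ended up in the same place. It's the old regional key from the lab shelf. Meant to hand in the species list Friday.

I'd suspect the key first. Older ones miss later arrivals and revisions, and Elysia tooth shape can vary with diet and size. Check both names in WoRMS, then compare your photos with recent descriptions, especially of Codium feeders.

The other likely snag is the slides, since tilted teeth change shape and fine denticles can look smooth. Recheck fully formed teeth along both radular limbs of your largest slug, side-on under oil immersion. If a couplet asks smooth or denticulate, follow both leads: one radula can carry both, and "smooth", yours or the key's, is unconfirmed without SEM. If only the small animals key oddly, suspect age.

If it's unresolved by Friday, list them as Elysia cf. the species matching externally, noting the radular mismatch. Keep vouchers in 95% ethanol for COI before claiming a new record.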